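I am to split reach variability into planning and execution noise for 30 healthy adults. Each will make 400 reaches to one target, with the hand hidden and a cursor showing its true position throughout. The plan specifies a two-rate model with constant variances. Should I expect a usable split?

Constancy is being imposed here, and a false restriction pushes its error into whatever remains adjustable. Under an abrupt rotation that would worry me. Fast planning noise seems to grow with the fast adaptive state, so a constant fit overstates execution noise and understates planning noise. I would then need the time course of residual lag-one autocovariance to tell which source was changing.

But that requires a fast state that becomes large. My cursor always tells the truth, so there is no perturbation to learn, and the state should hover near zero. Any noise tied to it should stay small and steady.

I expect constant variances to serve. Unperturbed reaches can't also pin down the learning parameters, though, so I'll fit each person by Kalman-filter likelihood across plausible settings of those, and trust the split only if it stays stable.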